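When strawberry firmness is measured for association mapping or genomic prediction, an objective reading is not automatically the better trait. In June-bearing families ranging from soft to very firm, trained assessors' nine-point scores of skin and flesh firmness reveal many associated markers at a strict significance threshold, where a non-destructive compression tester reveals none. The hand scores also give genomic prediction accuracies of about 0.5 within the population. The readings do differ among genotypes, but neither their heritability nor their predictive ability is high. They still correlate positively with the scores, so adopting an instrument just because it agrees with your assessors risks weakening the genetic signal.

This comparison rests on one population, site, season and instrument, the FirmTech FT7. The reason for the gap is unknown, and it isn't established whether better settings or more berries would close it.

Use hand scores as your primary traits and compression readings as secondary. A workable routine is as follows.

1. Train assessors to common nine-point scales, scoring skin from fragile to strong and flesh from soft to firm as separate traits.

2. Score ripe primary or secondary berries on the day of picking. Three berries per plant, where available, in each of five replicate plantings works. Record date and assessor, and expect assessors to differ on skin scores even after training.

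3. Fit a mixed model for each trait, testing date, assessor and block by likelihood ratio. Carry forward the adjusted genotype means, weighted by replication.

Before relying on any instrument, measure the same berries both ways, taking non-destructive readings before the fruit is handled for scoring. Compare broad-sense heritability, H² = Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is the number of replicates. If you have marker data, also compare predictive ability, the correlation between genomic predictions and held-out genotype means. Using 100 random 80:20 training and test splits works for this.

Hand scoring does not guarantee associations. A similar firmness scale reportedly finds none in some other strawberry material, and ratings of overall texture find none even where firmness scores succeed. How hand scores fare among uniformly firm lines, or against other compression testers, isn't established. Nor is their standing against destructive penetrometers, which reportedly do detect firmness loci. Run the comparison in these cases too.

If both methods perform poorly, examine your replication and the population's range of firmness. Otherwise, keep both hand scores primary unless the instrument matches them on heritability and predictive ability in your own material.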